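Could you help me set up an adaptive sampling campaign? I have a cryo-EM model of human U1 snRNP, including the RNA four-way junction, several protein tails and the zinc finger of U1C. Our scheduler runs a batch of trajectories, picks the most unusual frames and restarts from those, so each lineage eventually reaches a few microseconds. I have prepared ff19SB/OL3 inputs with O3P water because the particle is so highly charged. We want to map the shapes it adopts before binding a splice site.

Change the water before you launch. With ff19SB/OL3, polarizable O3P can disorganize protein within hundreds of nanoseconds. A scheduler that rewards novelty could then keep selecting the most damaged frames.

1. List the tails, long loops and metal sites, where protein damage tends to begin, along with the RNA's tertiary contacts.
2. Build two fixed-charge systems, ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, each with matching ions. You need both because OPC can disrupt interfaces and intricate RNA folds over microseconds.
3. Bond or restrain the zinc and any structural magnesium.
4. Add at least 10 Å of water padding and 0.15 M salt. Minimize, then equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing.
5. Run about four ordinary 500 ns replicas per system. For OPC, you can use NPT at 310 K with hydrogen mass repartitioning and 4 fs steps.
6. Calculate protein and RNA RMSD separately, since healthy RNA can hide a failing protein. A high, broad distribution is a warning, while a narrow, shifted one may be relaxation. Check residue fluctuations, metal distances and principal component loadings, and look at whatever moves most.
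7. Count interface hydrogen bonds under strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) definitions. Compare only counts made the same way.
8. Start the adaptive rounds, screening restart frames for damage and following interface and RNA tertiary contacts along every lineage. Passing at 500 ns does not clear the later rounds.

Treat an opening seen only in OPC as unresolved. The evidence on O3P is limited, and that on OPC interface loss is thinner still, so your paired runs of the whole particle are the practical check. Even a stable ensemble needs experimental support before you call it accurate.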